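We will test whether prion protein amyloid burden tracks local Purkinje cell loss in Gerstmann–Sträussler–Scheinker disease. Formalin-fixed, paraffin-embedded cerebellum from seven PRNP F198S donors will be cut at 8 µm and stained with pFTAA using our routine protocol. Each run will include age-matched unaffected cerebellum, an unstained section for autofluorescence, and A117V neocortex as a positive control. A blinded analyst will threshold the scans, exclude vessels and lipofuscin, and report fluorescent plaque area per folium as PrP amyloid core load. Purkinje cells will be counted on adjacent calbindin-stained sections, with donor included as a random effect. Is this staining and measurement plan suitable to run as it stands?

The measurement depends on pFTAA area meaning PrP core area, so I first wonder what else could light up. F198S disease brings abundant tau pathology, which pFTAA binds, but that is mainly cerebral and should matter little in cerebellar cortex. Lipofuscin and vessels are already handled, and blinding and the donor effect are sensible.

The positive control troubles me more. A117V neocortex differs from the test tissue in mutation, region and possibly processing. Binding and emission of pFTAA depend on fibril structure, so bright A117V plaques show that the reagent works without showing that F198S cores stain throughout. Compact cores could stain weakly or only at their rims, while surrounding deposits that conventional amyloid dyes miss could pass the threshold. Either would make fluorescent area something other than core load, with every control looking correct.

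Processing could compound this. Prion tissue is often treated with formic acid, which can reduce amyloid dye binding, whereas unaffected brain usually is not. A donor random intercept would absorb a uniform offset, but it could not recover undetected cores or correct a bias that varies with plaque type between folia. That is the very comparison being made against Purkinje cell counts.

I cannot say that pFTAA will fail here, but I am fairly confident that these controls would not reveal it if it did. I would therefore hold the full run for one pilot on F198S cerebellum, covering each processing history among the seven donors, and compare pFTAA with thioflavin S and PrP immunostaining of the same large plaques on adjacent sections. If the threshold recovers the cores and their boundaries, the plan can proceed. Otherwise I would measure core load from thioflavin S positive, PrP confirmed plaques.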